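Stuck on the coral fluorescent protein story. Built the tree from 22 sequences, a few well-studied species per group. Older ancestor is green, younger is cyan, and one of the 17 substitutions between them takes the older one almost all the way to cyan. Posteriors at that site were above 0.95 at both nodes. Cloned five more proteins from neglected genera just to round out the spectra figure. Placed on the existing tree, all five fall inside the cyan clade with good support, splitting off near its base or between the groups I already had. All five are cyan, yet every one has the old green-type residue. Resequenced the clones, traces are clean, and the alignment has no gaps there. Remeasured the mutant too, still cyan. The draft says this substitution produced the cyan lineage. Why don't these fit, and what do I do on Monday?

Your substitution is sufficient to make the older ancestor nearly cyan, but it probably isn't what originally made the lineage cyan. The five new proteins suggest that the younger ancestor still had the green-type residue, and that your substitution arose later, perhaps several times, in proteins that were already cyan. Those high posteriors were conditional on the 22 sequences, and sparse sampling can merge separate gains into one early change. Repeated reversal after other changes secured the colour is possible, but less likely given the basal placements.

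On Monday, realign all 27 sequences plus any others available from neglected genera and close outgroups, including transcriptomes, infer the tree afresh and redo the reconstruction, since placement alone doesn't update the ancestors. Check that site under alternative plausible topologies. Also start putting the green-type residue back into your existing younger ancestor. If it stays cyan, other changes among the remaining 16 are enough. If it turns green, look for what the five new proteins share that your construct lacks.

Then synthesize the revised ancestors, including plausible alternative versions, and locate the branch where emission shifts. List its substitutions afresh and test them in both directions, starting near the chromophore and using groups if single changes do little. Before naming a new cause, subsample the alignment to check that its placement settles as sequences are added.

For now, have the draft say that the substitution is sufficient to shift the colour in that reconstructed background but probably arose later. Two routes to cyan could well make the better paper.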